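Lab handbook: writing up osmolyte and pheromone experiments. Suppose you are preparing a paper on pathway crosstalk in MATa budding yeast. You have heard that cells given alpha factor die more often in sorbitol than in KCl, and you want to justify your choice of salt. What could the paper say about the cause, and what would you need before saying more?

1. State the effect plainly. With 10 µM alpha factor added simultaneously, 1 M sorbitol kills about a third of cells within two hours, and 0.75 M KCl roughly fivefold fewer. That alone justifies the choice.

2. Describe the cause as unresolved, because chemistry and strength both differ (about 1.1 Osm for sorbitol, 1.4 for KCl). Sorbitol may interact harmfully with pheromone. Alternatively, the stronger shock may protect by delaying the pheromone response, though good survival in milder KCl on agar fits that less well.

3. To say more, compare no osmolyte, 1 M sorbitol and osmotically matched KCl (about 0.6 M), each with and without pheromone. Excess death only in sorbitol plus pheromone supports a specific interaction. Equally high death in both combinations argues against it, and similar death with one stimulus implicates that stimulus.

4. Report 0.01% (w/v) methylene blue counts before treatment, at two hours and at the endpoint, since strains may differ.

5. Death can mimic altered signaling and red fluorescence, so exclude dead cells independently of reporters and show identically treated, unstained, reporter-free controls.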